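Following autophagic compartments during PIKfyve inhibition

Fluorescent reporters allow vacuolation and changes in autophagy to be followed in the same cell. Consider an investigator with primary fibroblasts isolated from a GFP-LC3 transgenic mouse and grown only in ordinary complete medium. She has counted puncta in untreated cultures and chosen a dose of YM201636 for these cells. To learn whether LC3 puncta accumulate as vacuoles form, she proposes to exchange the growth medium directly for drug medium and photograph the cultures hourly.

The right dosing procedure depends on what the cultures have been exposed to. When a plasmid or siRNA has recently been delivered with a transfection reagent, traces remain after the medium is exchanged. YM201636 can precipitate in their presence, weakening inhibition even though some vacuoles still develop. Such cultures should receive a minimum of three washes with complete medium before treatment.

These fibroblasts, however, inherited their reporter from the mouse and have never encountered a transfection reagent. That cause of drug loss is absent, and the proposed direct exchange is appropriate.

The investigator should prepare the inhibitor in prewarmed complete medium, together with a vehicle medium containing an equal amount of solvent. She then removes the growth medium, adds the appropriate preparation, notes the time, and returns the cultures to the incubator. At each time point she counts puncta and vacuoles per cell, using the same exposure and thresholds throughout. Comparison with the vehicle cultures will show whether the treatment causes puncta to accumulate, and whether their rise accompanies vacuolation.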